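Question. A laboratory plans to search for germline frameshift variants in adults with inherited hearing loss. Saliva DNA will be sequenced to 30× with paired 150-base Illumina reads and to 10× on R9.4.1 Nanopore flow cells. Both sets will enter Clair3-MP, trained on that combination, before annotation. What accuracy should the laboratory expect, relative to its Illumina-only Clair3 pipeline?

Model answer. The design supplements an adequate, precise measurement with a sparse, noisy one. Little uncertainty remains to be removed, so the disagreement introduced can outweigh the information gained.

Here the Nanopore reads disagree about the lengths of homopolymers and short repeats, clouding indels that Illumina resolves cleanly. Since frameshifts are indels, a causal variant could be missed or a false one pursued.

Accuracy will therefore probably fall. At these depths joint calling can make about three times the overall error, despite matched training. It pays mainly when Illumina is below about 15×, or for SNPs and duplications when Nanopore nears 30×. Because findings vary among laboratories, this one should run both pipelines on a held-out truth sample at its own depths, score indels separately, and keep Illumina-only calls unless the joint indel error is lower.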